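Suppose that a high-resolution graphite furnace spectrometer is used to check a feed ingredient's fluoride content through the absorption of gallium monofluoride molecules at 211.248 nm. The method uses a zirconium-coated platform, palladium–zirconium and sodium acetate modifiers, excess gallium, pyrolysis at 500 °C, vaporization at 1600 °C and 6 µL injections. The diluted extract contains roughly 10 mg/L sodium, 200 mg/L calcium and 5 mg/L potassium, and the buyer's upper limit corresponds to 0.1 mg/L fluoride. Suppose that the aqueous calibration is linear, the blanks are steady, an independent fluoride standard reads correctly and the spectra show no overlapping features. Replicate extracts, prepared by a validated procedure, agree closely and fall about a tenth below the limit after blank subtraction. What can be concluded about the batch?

The extracts read about 0.09 mg/L, so a ten percent loss of sensitivity would erase the whole margin. Close replicates make random error an unlikely explanation, but they would all share any proportional bias. The independent standard rules out a substantial calibration error, while steady blanks and clean spectra argue against contamination and overlap. Extraction has been validated, so we can reasonably turn to whether fluoride gives the same signal in this extract as in water.

That depends on gallium capturing the same fraction of fluorine in both. Fluoride at 0.1 mg/L is about 5 micromolar, whereas calcium at 200 mg/L is 5 millimolar, a thousandfold excess. Calcium can retain fluoride as its stable difluoride during drying and pyrolysis, and it also competes in the vapour, where the calcium monofluoride bond, at roughly 530 kJ/mol, approaches the gallium monofluoride bond, at roughly 580. Excess gallium and the modifiers favour the molecule we measure, but they do not guarantee that calcium takes less than a tenth. Any fluorine diverted would simply be missing at 211.248 nm, leaving a clean, reproducible, smaller peak that none of the aqueous checks would question.

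Sodium and potassium could compete too, but they are only about 0.4 and 0.13 millimolar and bind fluorine less strongly. We already add sodium to standards and samples through the modifier, so these small contributions are unlikely to matter. Calcium is the important mismatch, and its expected effect favours a false pass. For example, twenty percent suppression would put the true concentration near 0.11 mg/L.

We therefore cannot yet say that the batch meets the limit, or that it fails. Calcium suppression is a substantial risk, although we cannot calculate its size from these figures. We should measure the same extracts by fluoride standard additions, keeping dilution constant and staying within the linear range, and accept the batch only if that result, including its uncertainty, lies below 0.1 mg/L.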